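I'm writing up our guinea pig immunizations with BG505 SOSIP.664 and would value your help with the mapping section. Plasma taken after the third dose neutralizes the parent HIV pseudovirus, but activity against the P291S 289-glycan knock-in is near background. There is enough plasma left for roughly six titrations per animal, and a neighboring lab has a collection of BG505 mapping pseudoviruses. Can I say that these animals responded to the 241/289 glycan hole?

Titers fall against P291S when antibodies are hindered by the new sugar or by removal of the proline. Both hole and C3/V4 antibodies can be affected, so your result fits either. The C3/V4 evidence is sparse, and only further mapping will tell you about your animals.

Spend the six titrations on parent, S241N, P291S, T465N, a glycan 339 deletion and a 357–360 mutant. Run hole-specific and broadly neutralizing monoclonals alongside. Divide each mutant ID50 by the parent value and flag ratios under 0.5, or use a lower threshold if replicates differ almost twofold.

You can argue for the hole where S241N is flagged and both C3 mutants are spared, but check the footprint because S241N can also obstruct fusion-peptide antibodies. Flags at 339 and 357–360 with S241N spared point to C3/V4, however complete the P291S escape. Flags at 357–360 and T465N would suggest C3/465 only with both other knock-ins tolerated, which is unlike your plasma. T465N is also untested on guinea pig C3/V4 antibodies.

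Where nothing else moves, write "P291S-sensitive, epitope unresolved."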